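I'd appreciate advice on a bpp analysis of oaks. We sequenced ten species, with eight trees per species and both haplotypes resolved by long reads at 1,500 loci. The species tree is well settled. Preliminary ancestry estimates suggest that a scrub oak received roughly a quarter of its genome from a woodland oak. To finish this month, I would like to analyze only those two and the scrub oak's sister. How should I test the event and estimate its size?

Your three-species design is reasonable. Trimming species becomes hazardous when each is represented by one sequence and the signal is only a few percent. The verdict can then change with the species included and the other gene flow modelled, so all-species runs are needed. You have a large contribution sampled with many phased sequences, which is the kind of setting where bpp has good power, provided the lineages are correctly specified.

Fix the tree and assign all haplotypes to their species. Fit gene flow in both directions, with a uniform prior on each introgression probability φ. Set `thetamodel = linked-msci` to keep population size constant across the event. Run independent chains and confirm that they agree.

For each direction, calculate B ≈ ε/Posterior(φ<ε), where the denominator is the fraction of samples below ε. Use ε=0.01, then check 0.001. B>100 supports the event, while B≤0.01 rejects it.

If the introgression time presses against a divergence time, try the adjoining branch. Then report φ, its interval and B.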